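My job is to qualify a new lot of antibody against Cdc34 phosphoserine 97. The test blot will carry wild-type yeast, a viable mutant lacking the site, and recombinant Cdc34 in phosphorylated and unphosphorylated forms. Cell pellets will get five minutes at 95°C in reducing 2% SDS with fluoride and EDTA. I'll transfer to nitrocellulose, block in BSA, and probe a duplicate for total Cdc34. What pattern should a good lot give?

Most people would worry about binding to unmodified Cdc34, but the mutant and the unphosphorylated protein are there to expose that.

What bothers me more is that my two positives reach the gel by different routes. One goes through extraction and the other skips it. A control vouches only for the steps it has been through, so a loss during preparation can easily be blamed on the detector or on the biology.

For this site, heating cells in SDS can wipe out the phospho signal despite the inhibitors, leaving total Cdc34 visible. The evidence is narrow and the reason unknown, so I can't say that heat strips the phosphate. Still, a good lot may well give a strong phosphorylated recombinant band, two blank yeast lanes and a normal total blot. I might reject it as too insensitive for extracts, or waste a week immunoprecipitating from the same material.

I need a second preparation before I judge it. I'll split each culture and snap-freeze the pellets. One gets hot SDS. The other gets three one-minute rounds with 0.5 mm glass beads, cooled between rounds, in about 300 µl of cold 1% Triton lysis buffer with 50 mM NaF, 5 mM EDTA and protease inhibitors. After adding loading buffer, I'll keep half of the bead extract unheated and give half five minutes at 95°C, which should show whether heating alone matters. All go on one gel at 50 µg per lane. A good lot should show a band in unheated wild-type bead extract and none in the matching mutant lane.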